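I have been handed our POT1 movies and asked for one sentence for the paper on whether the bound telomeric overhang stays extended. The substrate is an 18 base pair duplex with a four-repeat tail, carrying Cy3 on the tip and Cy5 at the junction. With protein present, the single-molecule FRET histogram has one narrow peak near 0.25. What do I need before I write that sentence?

I should keep Cy3 on the tip and compare Cy5 at the junction with Cy5 about four and eight base pairs into the duplex, under identical conditions. My low peak only says that the tip is usually far from one spot. It could be looping onto the duplex elsewhere. Four or five base pairs move a dye about 1.5 nm and nearly to the opposite face, which can turn small wobbles into large spikes. Until I have searched individual traces from all three constructs, I can only write that no close tip-to-junction approach was detected at our time resolution.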